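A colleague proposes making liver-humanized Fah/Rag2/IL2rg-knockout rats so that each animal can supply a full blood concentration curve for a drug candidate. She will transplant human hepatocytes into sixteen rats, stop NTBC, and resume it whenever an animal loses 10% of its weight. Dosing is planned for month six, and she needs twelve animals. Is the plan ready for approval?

No. She should expect only about five survivors by month five. Liver failure comes quickly, and weight may signal it badly, although the evidence is just an impression from moribund rats.

She should administer intraperitoneal retrorsine at 30 mg/kg fourteen days before transplantation. Seven days later, she should begin rotating NTBC water through seven days at 0.2 mg/L and four at 5 mg/L, keeping humane rescue criteria. The combination brings most recipients through five months, even though its parts haven't been weighed separately. Approve the plan once it uses this regimen and includes spare animals.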